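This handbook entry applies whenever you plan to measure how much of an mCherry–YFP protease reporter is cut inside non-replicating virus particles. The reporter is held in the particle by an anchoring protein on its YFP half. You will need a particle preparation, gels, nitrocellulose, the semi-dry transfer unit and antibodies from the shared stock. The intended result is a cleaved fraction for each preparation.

The half you probe matters, because anti-mCherry reads several-fold less cleavage than anti-GFP in these lysates.

1. Probe duplicate lanes with the two antibodies, since each cut yields both fragments.
2. Calculate product/(product + uncleaved) for each, using unsaturated exposures so that strong bands are measured properly.
3. Image mCherry release from permeabilized particles, which avoids transfer and fits anti-GFP better, though neither is an absolute standard.
4. Reserve mCherry ratios for broad trends, since they may greatly understate cleavage.
5. Call cleavage poor only when anti-GFP and release both support it.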